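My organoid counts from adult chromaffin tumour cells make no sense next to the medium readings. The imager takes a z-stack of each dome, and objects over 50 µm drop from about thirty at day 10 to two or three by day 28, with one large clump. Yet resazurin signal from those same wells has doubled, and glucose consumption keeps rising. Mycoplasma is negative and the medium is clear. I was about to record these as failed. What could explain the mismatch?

Don't record them as failed. Most likely the organoids are growing outside the dome, where your imager misses them but they still contribute to both medium readings. There are three explanations worth checking:

- Outside growth fits your timing. Adult pheochromocytoma cells can migrate out and form organoids from about two weeks, while cells inside form a web that contracts into a dense cluster by about four. Not every donor may do this, so scan wall to wall, including the floor. Count outside organoids separately, and leave such a cluster out of the yield.
- Organoids may have merged, as chromaffin cells readily cluster and ageing gel lets them move together. Review the intervening images for converging objects versus a contracting web, and measure total area or estimated volume. Check that an upper size or circularity filter isn't rejecting the clump.
- Fibroblasts or sustentacular cells may be expanding. They can pull organoids together and could account for the entire metabolic rise. Look for spindle cells and a shrinking dome. If staining confirms overgrowth, transfer the organoids to fresh gel, using a short preplating step to deplete adherent cells.

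The quickest check is ten minutes on a phase-contrast microscope, starting outside the dome and focusing from the plastic upwards. To establish what is growing, fix one well's organoids and clump separately and stain for synaptophysin or chromogranin A with Ki-67, plus S100 and smooth muscle actin. Neither medium assay proves tumour proliferation.

Meanwhile, keep feeding by hand, checking removed medium for organoids. First passage can take five to nine weeks. If the clump exceeds roughly 400 µm or its centre darkens, gently break it into fragments and re-embed them separately.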